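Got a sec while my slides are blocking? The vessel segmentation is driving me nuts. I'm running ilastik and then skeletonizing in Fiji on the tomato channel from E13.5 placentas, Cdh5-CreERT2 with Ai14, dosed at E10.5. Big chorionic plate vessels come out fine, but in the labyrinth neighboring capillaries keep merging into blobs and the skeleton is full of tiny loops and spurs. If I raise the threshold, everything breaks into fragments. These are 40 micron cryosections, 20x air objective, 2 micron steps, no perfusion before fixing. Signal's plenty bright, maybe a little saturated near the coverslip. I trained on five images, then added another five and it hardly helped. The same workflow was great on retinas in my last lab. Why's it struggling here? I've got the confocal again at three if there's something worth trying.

Most likely your tomato channel includes trophoblast, which is why more training hasn't helped. An E10.5 pulse with this driver also labels sinusoidal giant cells and syncytiotrophoblast layer I around maternal blood spaces. Only the thin, unlabeled layer II separates them from fetal endothelium, so neighboring capillaries get bridged.

Add CD31 or Endomucin in far red to the slides you're blocking and segment on that, which also avoids gaps from mosaic labeling. To check the extent at your dose and stage, stain a spare for MCT1 (layer I) and MCT4 (layer II). MCT4 alone would miss it.

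The imaging adds to it. Retinal vessels are well spaced and nearly planar, whereas labyrinth capillaries are tightly packed in 3D. An air objective blurs them together in depth, and saturation closes the remaining gaps. Skeletonizing hollow or collapsed vessels also produces loops and spurs.

At three, try a 40x oil or glycerol objective, whichever best matches your mountant, with a 1 Airy unit pinhole, roughly 0.2 micron pixels and 0.5 micron steps. Lower the laser until nothing saturates, and take the best 15 to 20 microns. Image the same field with your old settings first to see what acquisition contributes. If the stain isn't ready, look on existing slides for tomato lining spaces with small, anucleate maternal red cells.

Retrain on the antibody stacks with separate wall, fetal lumen and background classes, then merge wall and lumen. Resample to equal voxel dimensions, smooth lightly, skeletonize and prune end branches shorter than about one vessel diameter. Some loops are real, so don't remove them all.

If neighbors still merge, measure vessel area fraction and lumen size on single planes of the antibody channel. For future litters, tying off the cord before fixation helps limit collapse.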